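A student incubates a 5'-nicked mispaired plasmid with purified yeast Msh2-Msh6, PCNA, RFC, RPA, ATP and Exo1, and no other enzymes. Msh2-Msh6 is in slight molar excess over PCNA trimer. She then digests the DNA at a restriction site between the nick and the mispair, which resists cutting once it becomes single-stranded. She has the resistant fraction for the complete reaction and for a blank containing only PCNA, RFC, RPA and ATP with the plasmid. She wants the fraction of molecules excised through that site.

The usual approach treats the blank as a fixed background, which fails if an added protein changes that background. This happens in repair assays with abundant Pol delta. Strand displacement generates signal in the blank, but a slight excess of Msh2-Msh6 over PCNA nearly eliminates it through the PCNA interaction. These tubes contain no polymerase, so displacement synthesis cannot occur and the usual correction holds.

Let b be the resistant fraction in the blank, arising from imperfect substrate or incomplete digestion. The remaining fraction, 1 − b, is initially cleavable. If excision passes through the site in a fraction g of those molecules, it adds g(1 − b) to the resistant pool. The complete reaction therefore gives

f = b + g(1 − b).

Rearranging gives

g = (f − b)/(1 − b).

When b is small, this is close to simple subtraction. She should measure f and b as resistant DNA divided by total lane DNA, using identical digests, and average g across replicates. The standard control omitting Msh2-Msh6 will show how much excision depends on that protein.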